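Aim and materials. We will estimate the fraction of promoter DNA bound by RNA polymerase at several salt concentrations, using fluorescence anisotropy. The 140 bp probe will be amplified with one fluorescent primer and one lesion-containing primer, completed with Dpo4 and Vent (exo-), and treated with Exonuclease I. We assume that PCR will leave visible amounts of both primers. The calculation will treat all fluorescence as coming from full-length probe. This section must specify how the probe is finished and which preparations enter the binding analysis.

Every probe will be purified on a silica column immediately after bypass, before it meets Exonuclease I. This removes both polymerases and the dNTPs. Direct digestion of a Dpo4 and Vent (exo-) reaction containing leftover primers can generate primer dimers, which resist the nuclease because they are duplexes. Our basis is laboratory experience that has not been put through a controlled comparison. Any dimer containing the fluorescent primer would contribute signal without being full-length probe and would distort the estimated bound fraction.

The eluate will be adjusted to an exonuclease-compatible buffer with magnesium and digested for 4 min at 37 °C with 0.5 µl of heat-labile Exonuclease I per 100 µl. It will wait on ice until the block reaches 80 °C, undergo 1 min of inactivation, and be column-purified into 50 µl of 10 mM Tris-HCl, pH 8.0.

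We will inspect each probe by native and denaturing PAGE, expecting full-length material without a short duplex band. Preparations with that pattern will be used to calculate the bound fractions.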